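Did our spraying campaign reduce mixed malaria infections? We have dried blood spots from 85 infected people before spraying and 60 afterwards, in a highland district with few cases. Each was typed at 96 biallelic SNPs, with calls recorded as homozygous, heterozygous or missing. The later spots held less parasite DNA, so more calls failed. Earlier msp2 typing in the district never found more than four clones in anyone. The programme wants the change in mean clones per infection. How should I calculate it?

**Best answer:** Use THE REAL McCOIL's categorical method, with maxCOI = 4 from your msp2 evidence and the starting value M0 at 2.

A cap of 15 or 20 looks harmless, but at low transmission it occasionally lets single-clone samples with no heterozygous calls receive estimates in the teens. Samples with many missing or minor-allele calls are most exposed, so your later survey is the worry. One single-clone sample scored as 16 would add 15/60 = 0.25 to its mean, which could hide a real decline.

Before subtracting the means, tabulate each sample's missing, heterozygous and homozygous minor-allele fractions. Compare its heterozygosity with the average of 1 − p^m − (1 − p)^m over called loci, where p is allele frequency and m is estimated clone number. Distrust high estimates with few heterozygous calls.

The support for this comes from simulations with known maxima, so rerun with other caps and starting values and compare individuals. Jumps in homozygous samples are artifacts. Raise the cap if samples reaching four are heterozygous enough to support more, and report whether the change survives.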